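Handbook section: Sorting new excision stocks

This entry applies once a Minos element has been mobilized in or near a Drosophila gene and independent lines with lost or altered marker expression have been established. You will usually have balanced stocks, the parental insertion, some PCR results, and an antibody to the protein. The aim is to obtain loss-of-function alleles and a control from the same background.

1. Verify that staining disappears in a known null, because every later decision depends on specificity. If the antibody is unreliable, or you require a coding deletion, begin with PCR and accept some losses.

2. **Stain every line, whatever its band size.** Use homozygotes or deficiency heterozygotes carrying the excision, beside positive and null controls. Complete excision and intact exons do not guarantee protein. How often they mislead is unknown, as the evidence is one allele.

3. Compute (S_line − S_null)/(S_control − S_null), where S is background-subtracted intensity in unsaturated images. Retain lines consistently below the control range, since smaller differences may be noise.

4. Test complementation against a deficiency, then cDNA rescue, to tie the defect to the gene.

5. Sequence the full locus with its introns, comparing against the parent and a precise excision to exclude polymorphisms. Keep confirmed alleles even when their changes look harmless, because noncoding sequence can be regulatory.

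6. Accept a control only after confirming normal protein and phenotype. Otherwise it may itself be mutant.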